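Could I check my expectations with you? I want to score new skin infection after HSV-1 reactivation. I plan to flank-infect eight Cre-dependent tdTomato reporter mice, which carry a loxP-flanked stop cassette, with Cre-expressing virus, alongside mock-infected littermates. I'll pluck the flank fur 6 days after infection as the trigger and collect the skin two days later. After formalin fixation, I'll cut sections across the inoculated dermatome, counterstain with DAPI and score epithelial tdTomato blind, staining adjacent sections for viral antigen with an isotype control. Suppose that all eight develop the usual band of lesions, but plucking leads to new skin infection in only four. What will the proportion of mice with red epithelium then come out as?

The reporter records that a cell, or its ancestor, received Cre at some point, so the question is whether epithelium labelled by the original infection will be gone when you collect. Your harvest falls only eight days after inoculation. In flank infection, virus travels to the ganglia and returns to produce the band of lesions at roughly days four to six. You would therefore be plucking during the primary disease, before latency is established.

Lytic infection kills many labelled cells, and epidermal turnover removes others. For your score to work, though, that loss would have to be virtually complete across the dermatome. At day eight this is very unlikely. Recently infected cells should remain at lesion margins and in follicles, along with any labelled survivors and their descendants. Formalin may dim tdTomato, but it would dim old and new label alike.

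Antigen staining won't reliably separate the groups either, since primary infection can still leave antigen at this stage. Mock littermates will be negative and so won't reveal the problem.

Expect red epithelium in all eight mice, or very nearly all, rather than four of eight. That figure would reflect the primary infection and say little about plucking. Wait until the skin has healed and latency is established, roughly four to five weeks, before plucking. Include infected, unplucked mice to measure persistent label and spontaneous recurrence, and score new infection by viral antigen in epithelial foci, with tdTomato as supporting evidence.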